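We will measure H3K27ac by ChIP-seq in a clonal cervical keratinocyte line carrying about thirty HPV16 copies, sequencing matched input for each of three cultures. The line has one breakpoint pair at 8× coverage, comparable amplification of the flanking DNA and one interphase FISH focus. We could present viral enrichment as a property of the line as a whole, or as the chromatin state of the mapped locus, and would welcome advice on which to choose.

Amplified DNA can produce tall peaks through abundance alone, but your matched inputs take care of that.

The harder issue is that identical sequences are being measured together and then given a single address. A read from inside a repeat cannot say which block it came from, and a block with few boundaries may never have reached the map.

Here the mapped array alternates viral and host DNA, so its junctions are amplified and easily detected. A virus-only tandem array would have just two host junctions, which is probably why such arrays escape coverage like yours. FISH may merge it with its neighbour or miss it. If it were silent, it would dilute the enrichment and make your locus look less acetylated than it is. If it were active, you would credit the locus with another array's signal.

Please take the first option. A single breakpoint pair, a single focus and matching amplification do not show that all thirty copies share an array. Before making any claim about the locus, run Southern blots on the ChIP passage, using an enzyme that does not cut the virus to check for episomes, and one that cuts once. Without episomes, a 7.9 kb band indicates head-to-tail repeats, while the junction bands' share of the signal approximates the fraction in alternating repeats. Add fiber-FISH with differently colored viral and flanking probes, classifying about a hundred virus-positive fibers whether or not they carry flanking signal. Report viral enrichment as an average over all arrays, and rest statements about the mapped locus on junction-spanning fragments and flanking DNA.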